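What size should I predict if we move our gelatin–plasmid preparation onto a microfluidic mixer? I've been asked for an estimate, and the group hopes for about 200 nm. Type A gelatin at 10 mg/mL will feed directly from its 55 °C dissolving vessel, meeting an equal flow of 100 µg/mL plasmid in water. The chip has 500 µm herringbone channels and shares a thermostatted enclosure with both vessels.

Everyone asks about clogging, but these channels are generous for such dilute solutions. More interesting is the shared enclosure, which forces particles to form under conditions picked for dissolving their ingredients. Fast mixing controls how quickly molecules meet, but it cannot restore a fold that heat has removed, and that fold may influence how tightly they pack.

Our gelatin will reach the junction about fifteen degrees above the point where it loses its helices. In a vortexed tube at this ratio, that temperature gives particles of roughly 500 nm with a wide spread, though the link to helices is conjecture. I can't transfer the number to a chip. My forecast is only that we will probably overshoot, and then waste days adjusting flow rates.

I'll recommend dissolving the gelatin at 55 °C outside the enclosure, and letting it cool to 37 °C before it meets plasmid. Both feeds, the tubing and the chip should be held at 37 °C, which in tubes gives about 200–250 nm and much better uniformity. Runs at 23, 37 and 55 °C with identical flows, measuring diameter and polydispersity, should settle whether the chip behaves likewise. Until then, I'll offer the smaller estimate only tentatively, and only for gelatin cooled before the junction.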